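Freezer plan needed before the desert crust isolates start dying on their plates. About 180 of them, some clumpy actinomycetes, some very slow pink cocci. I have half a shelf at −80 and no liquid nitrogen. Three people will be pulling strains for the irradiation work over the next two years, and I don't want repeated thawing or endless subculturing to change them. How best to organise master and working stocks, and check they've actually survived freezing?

I'd freeze one master and two working vials per isolate in 15 to 20% glycerol, starting with the most fragile plates. That's about seven 81-place boxes. Keep masters separate, ideally in another freezer.

Use fresh, pure growth and make dense suspensions, scraping several plates for the slow cocci. Break up actinomycete clumps with sterile glass beads, or freeze spores or agar plugs.

Have everyone scrape working vials on dry ice without thawing, start each experiment from frozen, and log withdrawals. Cryobeads are handy for heavily used strains. Open masters only to replace working stocks.

After a week, streak one working vial per isolate to check growth and purity, allowing slow growers three to four weeks. Keep the original plates until they pass, and recheck a representative dozen yearly.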